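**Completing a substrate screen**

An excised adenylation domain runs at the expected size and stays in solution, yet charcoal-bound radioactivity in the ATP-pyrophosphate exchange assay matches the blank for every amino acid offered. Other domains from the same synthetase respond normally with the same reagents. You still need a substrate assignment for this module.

Before changing construct or panel, rescreen every substrate by hydroxylamine trapping. Exchange requires reversal, which a functional domain may not support, whereas trapping needs only adenylate formation.

Mix enzyme (10 µM), amino acid (5 mM), ATP (10 mM), MgCl₂ (15 mM), hydroxylamine (150 mM) and Tris (75 mM) at pH 8. Leave for 16 hours at 30 °C, develop with acidic ferric chloride, centrifuge, and compare 540 nm absorbance with enzyme-free and substrate-free controls.

Verify hits by carrier loading and intact mass, using about two equivalents of substrate and ATP, since multiple additions can mask single loading.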